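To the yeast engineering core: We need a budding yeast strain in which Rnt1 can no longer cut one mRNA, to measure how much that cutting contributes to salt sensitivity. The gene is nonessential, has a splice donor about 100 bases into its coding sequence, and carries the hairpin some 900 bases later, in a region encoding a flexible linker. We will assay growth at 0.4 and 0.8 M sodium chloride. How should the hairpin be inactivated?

Any way of removing a signal leaves some other sequence in its place, and your measurement will include whatever that sequence does. If it happens to recruit a second route to the same outcome, the first route looks weaker than it really is.

The obvious choice here would be synonymous substitutions. With your donor upstream, though, they could create a working splice acceptor and probably feed the transcript into spliceosome-mediated decay. Cleavage would be completely gone, yet rescue would understate its contribution. How often this happens is unknown, so we suggest building two unlike alleles.

One will carry synonymous changes chosen to avoid new acceptor motifs, especially downstream of a pyrimidine tract and plausible branch point. The other will lack a few codons at the hairpin tip, in frame, and you should confirm that its protein functions. We will also disable the donor in each allele and in the unedited gene, since that mutation can have effects of its own.

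Confirm loss of cleavage by northern blot. Separately, run RT-PCR from before the donor to beyond the edit and native acceptors, ideally in a nuclear exosome mutant. Then measure growth rates side by side at both concentrations. If the substitution lags behind the deletion and losing the donor restores it, while doing little alone, suspect added splicing. Use the allele without new junctions for your number.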